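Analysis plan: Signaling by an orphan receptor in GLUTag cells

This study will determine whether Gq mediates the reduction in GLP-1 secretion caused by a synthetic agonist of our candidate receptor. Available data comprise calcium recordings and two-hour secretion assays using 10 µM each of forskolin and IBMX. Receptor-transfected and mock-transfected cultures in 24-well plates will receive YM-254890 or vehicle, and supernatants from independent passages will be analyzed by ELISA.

The existing assay uses forskolin/IBMX, a stimulus whose secretory response YM suppresses independently of the receptor, even at 100 nM. Retaining it could obscure a true reversal of inhibition. The primary analysis will therefore use secretion evoked by 300 nM PMA, which YM does not detectably affect.

YM will be applied for 30 minutes beforehand, at the lowest concentration that nearly abolishes agonist-evoked calcium flux. Every transfection and pretreatment group will contain unstimulated, PMA, and PMA-plus-agonist wells. Interpretation will require both a preserved PMA-only response under YM and measurable agonist inhibition under vehicle, which may be modest with this stimulus.

The endpoint is 100 × (GLP-1 with PMA and agonist / GLP-1 with PMA − 1), derived separately for YM and vehicle and paired by passage. Raw concentrations will accompany it. Movement toward zero under YM will support Gq mediation, whereas no change despite confirmed blockade will weigh against it.

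Should PMA obscure the inhibition, we will pilot the less validated 50 mM KCl. Any finding obtainable only with forskolin/IBMX will be reported as provisional pending genetic testing.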